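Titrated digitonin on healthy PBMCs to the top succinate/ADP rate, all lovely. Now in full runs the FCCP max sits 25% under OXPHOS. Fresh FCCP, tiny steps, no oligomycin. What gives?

My best bet is too much digitonin. In PBMCs the succinate/ADP titration is biphasic, and its peak tends to overshoot the dose for a full run. Excess depresses the FCCP rate first, then OXPHOS too. True uncoupled capacity shouldn't be below OXPHOS on the same substrates.

Try half and three quarters of your dose in full runs with complex I and II substrates, keeping cell density and sample age the same. Choose the dose where both rates are high and about equal, often 3 to 6 µg per million cells. If OXPHOS drops below the FCCP rate, you've probably cut too far and ADP isn't reaching every cell.

If the gap persists, run one prep in two chambers. Hold one in OXPHOS for the usual run length, then add 10 µM cytochrome c. In the other, titrate FCCP as soon as the ADP rate plateaus.

- If the held rate sags and cytochrome c restores it by more than about 10 to 15%, the outer membrane is damaged. Lack of rescue doesn't necessarily clear digitonin.
- If it sags without rescue, suspect rundown or oxaloacetate inhibiting complex II. Shorten the run, keep oxygen above about 50 µM, and add 0.5 µM rotenone first if succinate is your only substrate.
- If it holds but FCCP lowers it, suspect the uncoupler or its solvent. Try vehicle alone, and keep total ethanol below about 1%. Tiny steps cost time and solvent, so aim for four to six.

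Also wash chambers and stoppers thoroughly with ethanol to remove inhibitor carryover. If digitonin stays touchy, titrate saponin instead, or measure uncoupled capacity in intact cells.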